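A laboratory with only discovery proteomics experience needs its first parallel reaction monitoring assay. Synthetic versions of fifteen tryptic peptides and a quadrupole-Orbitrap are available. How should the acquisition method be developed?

Start by running the pooled synthetic peptides, about 50 to 100 fmol each, in unscheduled PRM on a 30 minute gradient. Use Skyline to list doubly and triply charged precursors, then keep the best charge state and four to six clean fragments per peptide.

Reasonable starting settings are 30,000 resolution, a 1.4 m/z isolation window, NCE 27, an AGC target of 2e5 and about 55 ms maximum injection time. Then optimize each peptide's collision energy. On a Q Exactive Plus, step direct CE (not NCE) up by 2 from the minimum of 10, since short, doubly charged peptides ending in arginine fragment easily and often do best at 10 to 12.

Next, spike the peptides into digested sample matrix to check interference and retention times. Schedule three to four minute windows, aiming for ten points across each peak, and give weak targets longer fills.

Finish with a dilution series in matrix, replicates and blanks to establish quantification limits, precision and carryover. If the peptides are unlabeled, order heavy versions as internal standards.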